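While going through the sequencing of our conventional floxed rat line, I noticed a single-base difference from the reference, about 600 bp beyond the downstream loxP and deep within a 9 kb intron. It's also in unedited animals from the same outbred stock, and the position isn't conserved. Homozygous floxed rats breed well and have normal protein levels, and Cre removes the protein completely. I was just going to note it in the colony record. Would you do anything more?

No, noting it in the colony record is enough. The variant is present in unedited animals from the same stock, so it is almost certainly an ordinary polymorphism, and outbred rats differ from the reference at a great many positions. It is deep in an intron at a nonconserved site, and you already have the functional evidence that matters: normal protein from the floxed allele and complete loss after Cre.

I'd record the coordinate, genome assembly and base change, and mention that it also occurs in unedited stock, so nobody later mistakes it for an editing error. If you ever design a primer, probe or guide there, avoid that base, since a mismatch can make one allele drop out. Otherwise, carry on using the line as you are.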